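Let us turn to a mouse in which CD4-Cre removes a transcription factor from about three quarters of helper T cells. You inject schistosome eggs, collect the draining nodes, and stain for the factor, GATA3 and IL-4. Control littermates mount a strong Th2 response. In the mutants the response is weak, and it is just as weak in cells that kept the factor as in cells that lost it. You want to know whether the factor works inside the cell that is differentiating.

It is tempting to say no. But ask where those intact cells get their IL-4. Much of it comes from other responding T cells, and most of those are mutant. One population could be failing for lack of the factor, and the other for lack of the signal. Your clue is that even the intact cells fall short of the littermates.

So give the mutant cells better neighbors. Reconstitute irradiated CD45.1 hosts with equal parts CD45.1/CD45.2 control and CD45.2 mutant marrow. The competent fraction is one minus the product of mutant share and deletion efficiency, so you move from 25% to 62.5%. Wait at least eight weeks, then challenge.

Exclude host cells, stain for the factor so that escapers do not dilute the mutant phenotype, and compare GATA3+ IL-4+ frequencies between donors with a paired test. Above all, check that control donor cells respond well, ideally against control-only chimeras. If mutants still fail beside them, the defect is intrinsic. If both recover, it was probably environmental. If neither does, lower the mutant share and repeat.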